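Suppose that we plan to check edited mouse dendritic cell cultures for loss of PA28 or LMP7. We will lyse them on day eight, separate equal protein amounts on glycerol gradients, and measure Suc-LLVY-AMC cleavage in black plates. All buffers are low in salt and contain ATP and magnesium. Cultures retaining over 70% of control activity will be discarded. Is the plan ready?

Complexes falling apart during the spin is the usual worry, but these buffers are chosen to preserve them. The weaker point is that the output of a mixture is being used to certify individual components. Wherever other components can sustain that output, one can vanish unnoticed.

In macrophages, standard β5 replaces missing LMP7, and cleavage is variously reported as lower, similar or higher, for unknown reasons. Losing PA28 can leave the gradient peak almost intact, possibly because 19S-capped particles supply most of it. Results differ between laboratories, and for dendritic cells this is only a suspicion. If it holds, however, we would discard successfully edited cultures.

The plan therefore needs two changes. Blot every lysate for both PA28β and LMP7, and choose cultures by those bands, since cleavage cannot be trusted to reveal either loss. Before screening, also run wild-type, PA28-deficient and LMP7-deficient dendritic cells through the same preparation. Replace the 70% cutoff with one based on their separation and replicate scatter, or drop it if they overlap.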